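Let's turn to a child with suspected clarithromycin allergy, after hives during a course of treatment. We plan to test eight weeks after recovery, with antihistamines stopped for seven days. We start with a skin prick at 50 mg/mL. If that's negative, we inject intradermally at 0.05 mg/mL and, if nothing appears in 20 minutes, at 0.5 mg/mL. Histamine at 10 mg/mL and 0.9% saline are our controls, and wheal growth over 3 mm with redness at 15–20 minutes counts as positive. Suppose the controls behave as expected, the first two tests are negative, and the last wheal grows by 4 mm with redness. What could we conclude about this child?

We first need to ask whether this injection could raise a wheal in a tolerant child. Macrolides can irritate skin directly, and 0.5 mg/mL is not securely below the irritant threshold. Our controls show that the skin responds and that injection alone does little, but neither tests drug irritation. We saw only a borderline response at the strongest intradermal concentration, which fits either irritation or weak sensitisation. Hives during treatment also often come from the infection itself, so false positives matter here. We therefore record a positive skin test but cannot yet diagnose allergy. We withhold clarithromycin until a supervised, graded oral challenge, if the history permits one, settles the question.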